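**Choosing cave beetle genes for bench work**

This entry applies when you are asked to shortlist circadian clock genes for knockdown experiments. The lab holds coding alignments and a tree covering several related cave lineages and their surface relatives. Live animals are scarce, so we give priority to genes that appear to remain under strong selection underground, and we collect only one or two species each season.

Test each major cave lineage separately before shortlisting a gene.

1. Define lineages beforehand, each with several informative branches, because tiny groups lack power.
2. Run RELAX on each, internal branches included, against one explicitly specified surface reference. Leave other cave lineages unlabelled to keep the baseline clean.
3. Correct for multiple testing and compare K values. Significant pooled intensification (K > 1) can come from one lineage while another is relaxed (K < 1).
4. Where directions differ, shortlist by lineage, or you may collect beetles in which your chosen gene has lost constraint.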